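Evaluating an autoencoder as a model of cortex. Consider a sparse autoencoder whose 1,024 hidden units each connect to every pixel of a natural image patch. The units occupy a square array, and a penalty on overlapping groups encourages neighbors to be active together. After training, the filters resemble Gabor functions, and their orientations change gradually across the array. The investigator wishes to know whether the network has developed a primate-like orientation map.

An array can represent cortex only if it maps visual space smoothly, and nothing in this penalty guarantees that. Widely separated groups may encode one location at different orientations, so orderly patches on the array can disappear in the image.

The map must therefore be built in visual space. Fit a Gabor to each filter, discard poor fits, and draw each unit at its fitted center, colored cyclically by orientation, without smoothing. The verdict rests on this plot.

To quantify it, divide orientation into four, five and then six equal ranges. For each class of M units, count centers in B equal spatial bins, with B near M. Calculate D = Σ p log(pB) over occupied bins, where p is a bin's share of the centers. Rank D among 10,000 sets of M uniformly random points in that region.

Ordinary or low values count against domains, provided the test detects synthetic ones under matching conditions. High values may merely reflect crowded centers, so check them by shuffling orientations among fixed positions. Analyze pinwheels only if clustering survives.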